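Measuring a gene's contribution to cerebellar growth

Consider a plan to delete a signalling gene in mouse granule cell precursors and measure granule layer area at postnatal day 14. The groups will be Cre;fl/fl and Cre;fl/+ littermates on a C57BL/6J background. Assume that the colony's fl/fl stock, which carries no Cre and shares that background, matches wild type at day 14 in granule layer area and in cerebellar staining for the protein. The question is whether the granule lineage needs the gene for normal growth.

The proposed groups differ both in what Cre can remove and in whether they have a wild-type copy of the gene. The second difference matters when a floxed allele is faulty on its own. A mouse Lhx5 allele is the known example: homozygotes have null-like forebrain defects without Cre, although the loxP sites are intronic, the cassette has been removed and transcript is present. An untested line therefore needs protein and phenotype examined in Cre-negative homozygotes.

Here that question is already answered. Homozygotes without Cre have normal protein and normal anatomy in the same tissue, at the same age and on the same background. The ordinary comparison is sound, and it proceeds as follows.

1. Cross Cre;fl/+ mice carrying one copy of the driver to the fl/fl stock. With unlinked loci, expect each experimental genotype in about a quarter of the pups.

2. Genotype for Cre and for the wild-type, floxed and deleted alleles, as in any conditional cross.

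3. Collect littermates on day 14, and fix and section their brains together so that shrinkage is comparable.

4. Stain for the protein to confirm its loss from granule cells in Cre;fl/fl animals. Use a reporter to establish where the driver acts, since the conclusion applies to all the cells that it recombines.

5. Outline the granule layer in matched midsagittal sections without knowing the genotypes. Average the sections to obtain one value for each mouse.

6. Estimate the difference between genotypes and its confidence interval, allowing for litter. Both groups carry the driver, so they are matched for the presence of Cre.

If the layer is smaller in Cre;fl/fl mice, attribute the reduction to deletion in the recombined lineage. Run the experiment with the two groups originally proposed.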